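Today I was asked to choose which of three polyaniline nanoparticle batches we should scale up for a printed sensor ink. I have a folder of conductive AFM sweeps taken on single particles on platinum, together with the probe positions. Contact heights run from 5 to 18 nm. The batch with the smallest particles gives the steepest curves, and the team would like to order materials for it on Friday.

I could end up choosing that batch merely because the tip sat closest to the platinum. Leakage can imitate conduction out to around 20 nm. Elsewhere it stops much sooner, so I need our own limit before recommending anything. I will measure gold and vaterite particles under matching conditions, plot near-zero dI/dV against contact height, and mark where vaterite vanishes into noise while gold stays strong. Only points above that mark will inform the purchase. Batches with none remain undecided, and I will request thicker, continuous pieces of them.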